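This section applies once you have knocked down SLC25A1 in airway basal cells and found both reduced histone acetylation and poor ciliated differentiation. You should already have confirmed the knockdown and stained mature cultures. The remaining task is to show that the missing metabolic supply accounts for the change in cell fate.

1. Re-express the carrier beside an equally expressed transport-dead mutant, because rescue by wild type alone implicates transport.
2. Express SLC13A5, with and without added citrate, because basal cells barely make this importer. Confirm uptake and expect partial recovery.
3. Keep ACSS2 plus acetate as a separate test. Although ACSS2 raises total acetyl-CoA, the combination will probably reduce ciliation further, possibly because it feeds a different pool.
4. Judge every arm by ciliated area and FOXJ1 mRNA at three weeks, because bulk acetyl-CoA cannot show whether fate was restored.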